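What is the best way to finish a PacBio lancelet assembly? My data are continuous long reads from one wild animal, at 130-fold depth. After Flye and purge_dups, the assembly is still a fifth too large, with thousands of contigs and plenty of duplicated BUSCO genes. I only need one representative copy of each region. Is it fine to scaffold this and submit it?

Scaffolding now would present leftover alleles as extra loci. Divergent haplotypes fragment PacBio assemblies too, and removing one haplotype's reads lets those regions assemble through.

Place your reads on the unpurged assembly using LAST and last-split, exclude only those landing on flagged haplotigs, and reassemble from scratch. Keep cycling until purge_dups finds none, adjusting its cutoffs as filtered regions fall to half coverage. Among rounds that retain BUSCO completeness, take the best compromise between contiguity and duplication, which may precede the last. The evidence is sparse and Nanopore-based, so check against your once-purged version.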